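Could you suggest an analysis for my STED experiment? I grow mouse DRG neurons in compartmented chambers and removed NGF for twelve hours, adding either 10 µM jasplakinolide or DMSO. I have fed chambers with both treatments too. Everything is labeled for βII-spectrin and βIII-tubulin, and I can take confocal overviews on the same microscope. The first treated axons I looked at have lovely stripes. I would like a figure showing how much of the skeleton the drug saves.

A figure built from those striped regions would probably overstate the rescue. At your dose, jasplakinolide keeps most regions ordered but leaves others without spectrin, whereas deprivation alone spoils order and spares coverage. Using STED does not change this, so give the figure two panels.

Choose single distal axons while viewing only tubulin, and keep them whatever their spectrin looks like. Proximal axons seem poorly striped even in health, although evidence is limited, so test your imaging zone in fed DMSO chambers.

For the first panel, align the confocal channels, reduce tubulin to continuous centerlines, and apply one background-based spectrin threshold. Plot the fraction of centerline length that is spectrin-positive. Check that nearby thresholds preserve the ranking and that tubulin is sharp and unbroken across gaps.

For the second, autocorrelate STED intensity profiles in adjoining 1,900 nm windows, average per axon, and plot the 190 nm peak minus the 95 nm trough. Show whether including empty windows matters.

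The depletion has been little studied, so let your fed, drug-treated chambers tell you its size.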